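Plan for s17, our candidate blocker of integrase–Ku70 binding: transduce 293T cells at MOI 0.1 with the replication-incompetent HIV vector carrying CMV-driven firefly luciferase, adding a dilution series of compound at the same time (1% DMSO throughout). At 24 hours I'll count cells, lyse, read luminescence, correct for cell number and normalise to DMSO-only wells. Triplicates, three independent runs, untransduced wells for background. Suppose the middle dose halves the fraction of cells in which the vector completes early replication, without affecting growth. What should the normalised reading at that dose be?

I'm borrowing a reporter assay that works well for entry and reverse transcription inhibitors, which prevent any template from forming. It assumes that light is proportional to successful infections and that each template keeps its usual output. Does that hold for this vector and a compound expected to act later?

Proportionality looks sound. At MOI 0.1, about 9.5% of cells are transduced, and roughly 95% of those carry a single copy. Halving the successful fraction therefore almost exactly halves the number of productive templates, with no appreciable masking by multiple infections.

The later point of action deserves some thought. Integrase–Ku70 binding is implicated in repair after integration, and an internal CMV promoter can also drive expression from unintegrated DNA, which is still present at 24 hours. If a fraction f of the control signal is insensitive to the compound, I'd read 0.5 + 0.5f. Unintegrated vector DNA is generally expressed much more weakly than a provirus, so a rough allowance of 10–20% gives 0.55–0.60. It would need to supply around half the light to push the reading to 0.75, which seems less likely. Untransduced wells won't reveal this contribution, but a raltegravir well would estimate it.

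I also wonder whether s17 could suppress CMV-driven expression itself. A 20% reduction in output per template would turn 0.5 into 0.4. However, nothing given suggests that activity, unchanged growth argues against a broad shutdown of expression, and DMSO is matched throughout. Treating previously transduced cells would test it when I need to infer mechanism from a reading, but I have no reason to build it into this prediction.

I expect a background-subtracted, normalised reading of about 0.5, or 50% of the DMSO control, perhaps slightly higher because of unintegrated DNA. With growth unaffected, the cell-number correction should change essentially nothing.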